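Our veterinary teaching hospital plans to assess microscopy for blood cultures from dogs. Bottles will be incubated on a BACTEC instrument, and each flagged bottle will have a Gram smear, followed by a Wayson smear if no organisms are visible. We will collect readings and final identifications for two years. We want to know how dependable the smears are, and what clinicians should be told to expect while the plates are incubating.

The main outcome will be the miss rate for each species at each staining step. A single sensitivity figure would be dominated by common, easily seen organisms and could conceal a species that is often overlooked.

The reason for this design comes from adult human BACTEC FX cultures in Plus Aerobic and Lytic Anaerobic bottles. There, overall smear sensitivity is high, yet about half of the isolates that elude both stains are yeasts, almost entirely Candida albicans. Staphylococci and Escherichia coli are seen dependably. Whether dogs show the same pattern is an open question, so we will adopt the precautions used for human cultures and measure the canine proportions.

1. Subculture every flagged bottle, and return those with two negative smears to the instrument. Without this step, the missed organisms would never enter the data.
2. Record each smear reading before the culture result is available.
3. For each species, count isolates seen on Gram (a), seen only on Wayson (b) and seen on neither (c).
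4. Calculate the Gram miss rate as (b + c)/(a + b + c), the second-step recovery as b/(b + c) and the final miss rate as c/(a + b + c). Give counts and confidence intervals, since some species will be scarce. Recovery at the second step will not be credited to the dye alone, because a second look may itself help.
5. Compare each species' share of all twice-missed isolates with its share of all positives.
6. Repeat the calculations with one entry per species per illness episode, so that a repeatedly sampled dog cannot create the pattern.
7. Report separately the fraction of cultures with two negative smears that grow anything.

If C. albicans is over-represented across dogs, acridine orange with fluorescence microscopy will be the first addition we try. Until the results are in, clinicians will be told that negative smears leave both yeast and bacterial infection possible and that culture is continuing.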